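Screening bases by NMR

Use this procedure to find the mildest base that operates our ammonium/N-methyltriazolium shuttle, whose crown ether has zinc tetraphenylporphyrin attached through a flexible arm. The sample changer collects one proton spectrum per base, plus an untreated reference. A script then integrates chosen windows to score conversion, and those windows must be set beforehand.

The product window usually goes upfield of the starting N–CH₃ singlet, but here that would score effective bases as failures.

1. Look about 0.6 ppm downfield instead. The protonated dication probably folds its porphyrin against the empty triazolium, and shuttling removes that shielding.
2. Fix the window using a fully switched sample, because the size is approximate and the explanation is mainly computational.
3. Confirm hits independently of the methyl, which also reflects shape. The triazolium C–H should move about 1.5 ppm downfield, and the CH₂ groups beside the ammonium about 1.2 ppm upfield.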